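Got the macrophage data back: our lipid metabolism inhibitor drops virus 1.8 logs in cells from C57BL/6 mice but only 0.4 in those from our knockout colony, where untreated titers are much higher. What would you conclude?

My best bet is that the inhibitor needs the missing pathway for much of its effect, particularly if the knockout affects interferon signaling. Reducing cholesterol synthesis, for example, can prime type I interferon responses. You can't conclude that yet, though, because the untreated titers differ so much.

The main alternative is that the knockout cultures have plateaued, letting treated wells catch up by harvest. Run both genotypes side by side with a drug dose response, sampling at roughly 8, 24 and 48 hours, and include tenfold and hundredfold lower inocula for the knockout. If inhibition returns while control titers are still rising, saturation explains the gap. If it stays weak at matched viral loads, pathway dependence is likely.

Check viability and a lipid readout in the same experiment, since toxicity in wild-type cells or poorer target inhibition in knockouts could give this pattern too. Colony differences, including 6J versus 6N background, also matter, so use littermates if possible, with at least three mice per genotype. Test the genotype by treatment interaction on log titers.

If the gap holds, block the pathway acutely in wild-type cells, using anti-IFNAR1 and an isotype control if interferon is the suspect, or restore the gene in the knockouts. Save RNA from every condition so you can check Ifnb1 and Ifit1 without repeating the infection.

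Settle this before using the knockout mice for an efficacy study. They may lack something the drug needs, so a failure there would be inconclusive, and you'd need a model with the pathway intact.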